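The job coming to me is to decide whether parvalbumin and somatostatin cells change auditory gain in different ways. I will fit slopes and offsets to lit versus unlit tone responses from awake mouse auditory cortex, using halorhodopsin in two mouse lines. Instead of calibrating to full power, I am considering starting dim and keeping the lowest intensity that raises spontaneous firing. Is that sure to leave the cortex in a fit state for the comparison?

No. It is the right starting point, but nobody has established a harmful dose or a safe one.

Without it, I risk silencing strongly enough to abolish tone responses and leave activity bursty for the long term. Both axes of my fits would then come from altered cortex, and I could mistake unequal disruption in the two lines for a difference in gain control.

That risk is known from just one lab's unquantified account, and results are inconsistent across labs. Lost inhibition may explain it, but so may injury or deterioration, which dimming might not prevent. I therefore need to verify every session.

1. I will collect spontaneous firing and reference tone responses before the first pulse.
2. I will increase brief, faint pulses in silence until firing visibly rises, separately for each animal. At 595 nm, a surface intensity of 1–3 mW/mm² can be sufficient.
3. I will use a rise of 25–100% as my working criterion and match that rise between lines. Matching brightness would not match silencing.
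4. I will mix lit and unlit trials, with the light leading tone onset by 500 ms and outlasting offset by 300 ms. Before fitting, I will subtract the rate over the 200 ms preceding each tone.
5. I will compare unlit firing, burstiness and evoked responses with the reference after calibration and after the last trial. If a shift persists, I will exclude the later data and try a lower intensity in an unexposed mouse.
6. I will include opsin-free mice and unlit sessions of equal length to help distinguish opsin effects from light damage and decline over time.

Gentle suppression could also miss a real gain change. If I see none and the cortex is stable, I will add power one step at a time and recheck. I will adopt the dim start, but fit only data that pass the baseline comparison.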